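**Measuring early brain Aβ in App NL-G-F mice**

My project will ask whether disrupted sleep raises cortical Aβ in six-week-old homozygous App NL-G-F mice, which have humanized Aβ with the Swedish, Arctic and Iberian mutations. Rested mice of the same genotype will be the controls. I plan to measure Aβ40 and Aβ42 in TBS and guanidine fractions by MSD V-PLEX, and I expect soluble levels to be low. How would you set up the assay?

**Top answer**

Begin with the 4G8 kit. It is tempting to rule it out because Arctic changes its epitope and leaves the 6E10 site intact, but that doesn't predict which kit detects more. In four-month-old homozygous App SAA brain, which also contains Arctic Aβ, the 4G8 kit beats the 6E10 kit on sensitivity. That ranking is unproven for your line and age, so check your starting choice on spare tissue.

Make a pool of each fraction. Run the TBS pool undiluted and the 5 M guanidine pool at 1:20 in Diluent 35, with and without known spikes of synthetic Arctic Aβ40 and Aβ42. Confirm that the unspiked readings clear the lower quantification limit and that spike recovery is consistent between replicates. Watch Aβ40 especially, because the Iberian mutation shifts production toward Aβ42.

Your groups share a genotype, so differences in recovery between Arctic and mouse peptides will matter only if you add wild-type animals. Once the pools pass, run the whole cohort with 4G8 and give both concentrations and Aβ42/Aβ40.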